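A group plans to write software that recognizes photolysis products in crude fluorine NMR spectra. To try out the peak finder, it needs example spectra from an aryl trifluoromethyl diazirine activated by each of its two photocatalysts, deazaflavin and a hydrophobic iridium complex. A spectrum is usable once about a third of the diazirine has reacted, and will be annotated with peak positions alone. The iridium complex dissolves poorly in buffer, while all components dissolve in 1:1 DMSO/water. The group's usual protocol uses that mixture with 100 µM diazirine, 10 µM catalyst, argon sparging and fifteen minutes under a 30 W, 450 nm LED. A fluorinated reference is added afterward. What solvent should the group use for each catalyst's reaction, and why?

The spectra have a modest job to do. They must contain real product peaks for the software to find, after about a third of the diazirine has reacted. Nobody needs yields, assignments or a ranking of the catalysts. Since everything dissolves in 1:1 DMSO/water and the group already uses it, that mixture is the natural candidate for both reactions.

If it produced disappointing examples, the likeliest cause would be the solvent joining in the chemistry. The carbene can react with water to give an alcohol, while DMSO can intercept it and transfer oxygen, giving a ketone and its hydrate. The products could therefore differ from those formed in buffer. That would matter for a claim about biological labelling, but these products still contain fluorine and give peaks whose positions can be marked. They serve a peak finder perfectly well.

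The solvent might also change how efficiently each catalyst activates the diazirine. Water can encourage hydrophobic partners to associate, and DMSO could weaken that association or alter excited-state lifetimes. However, the catalysts need not perform equally, and the conversion required is low. Both absorb blue light, argon limits quenching by oxygen, and nothing described suggests that the usual fifteen minutes is inadequate.

Weak signals are another possibility, since one-third conversion leaves only about 33 µM of product, divided among several species. Three equivalent fluorines and little background help, and any remaining shortfall calls for more scans rather than another solvent. The reference cannot disturb the photolysis because it is added afterward.

Moving to buffer, meanwhile, would have a clear cost. The iridium complex could precipitate, leaving too little dissolved catalyst to reach the threshold. Moving only deazaflavin would introduce a second set of conditions and solvent-dependent shifts, with no benefit that this exercise requires.

The group should use 1:1 DMSO/water for both catalysts and follow its usual protocol, because that keeps everything dissolved and should give suitable peaks. Comparing the remaining diazirine signal with the product signals in each crude spectrum is enough to check conversion. I am confident in the solvent choice, though the exact conversion remains to be measured.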